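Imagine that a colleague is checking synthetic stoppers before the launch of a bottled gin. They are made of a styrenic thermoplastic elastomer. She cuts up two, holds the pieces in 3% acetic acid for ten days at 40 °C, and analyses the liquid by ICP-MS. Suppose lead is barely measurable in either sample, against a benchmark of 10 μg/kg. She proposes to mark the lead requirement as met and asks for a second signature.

Hold the signature until the stoppers have also been tested in 50% ethanol. Some elastomers in this family release almost no lead into acid and over 100 times as much into ethanol, enough to turn an easy pass into a failure. Her result cannot show whether these stoppers are among them. Other formulations release more into acid, so she should run the two side by side.

1. Prepare two fresh pieces for 3% acetic acid and two for 50% ethanol. Measure the whole surface of each, including the cut faces.
2. Place them in individual polypropylene tubes with 2 mL of liquid for every cm², keeping them completely under the surface. Give stopper-free tubes of each liquid the same handling from here on.
3. Keep the tubes at 40 °C for ten days, however close the launch is. A reading at 24 hours can show no quantifiable lead in ethanol from a material that later fails.
4. Collect the liquids and add the ruthenium internal standard. Make a tenfold dilution using 3.5% nitric acid that contains gold at 200 μg/L.
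5. Give the ethanol samples 90 minutes of sonication at 70 °C, top them back up with 3.5% nitric acid, and analyse the full set by ICP-MS.
6. Inspect the blanks and the agreement within each pair. The reason for high ethanol readings is unknown, and contamination during testing is one possibility. If blanks are raised or pairs disagree, identify the source and redo the test.
7. Take the higher of the two liquids' lead results, corrected for dilution. With equal release per unit area assumed, the estimate for the bottle is that result × (exposed stopper area in cm² ÷ gin volume in mL) ÷ 0.5.

If ethanol comes out higher, both liquids belong in future lead tests of this stopper. If it doesn't, acid is enough for lead with this formulation and exposure. Sign once the estimate based on the higher result is within 10 μg/kg.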